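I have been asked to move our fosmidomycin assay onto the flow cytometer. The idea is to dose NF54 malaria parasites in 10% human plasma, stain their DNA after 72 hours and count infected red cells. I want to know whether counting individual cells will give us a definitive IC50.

Each count reflects both the drug's action and the parasite's rescue by salvaged plasma lipid. Removing that lipid lowers the IC50 roughly threefold, and better counting cannot undo the rescue. So I need parallel curves in one donor's whole and delipidated plasma, both at 10%, with shared red cells and untreated controls for each. The delipidated medium gets 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Some salvage survives even there. I'll run the pair three times, report each medium's IC50, and hold the plasma lot constant for later comparisons.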